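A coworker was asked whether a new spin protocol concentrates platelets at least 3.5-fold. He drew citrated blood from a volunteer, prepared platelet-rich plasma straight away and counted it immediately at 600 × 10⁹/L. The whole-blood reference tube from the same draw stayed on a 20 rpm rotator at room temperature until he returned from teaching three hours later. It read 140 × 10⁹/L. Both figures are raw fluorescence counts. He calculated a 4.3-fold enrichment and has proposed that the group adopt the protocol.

The protocol has not been shown to meet the target, because the denominator is probably much too small. The plasma was made from fresh blood, whereas the reference was counted after three hours of rotation. Citrated platelets form clumps under that treatment, and a loss of around 30% is to be expected, about double what standing would cause. The fluorescence channel does not get them back. Every platelet missed in the reference makes the spin look more effective.

He should begin by putting both counts on the same dilution basis. Multiplying each by 1.1 gives 660 for the plasma and 154 for the blood. This factor cancels in the ratio, so it cannot solve the problem.

Next, he should estimate the fresh reference by dividing by one minus the expected fractional loss. That gives 154 / 0.70 = 220. The plasma was counted immediately and gets no such adjustment. Enrichment is then about 660 / 220, or 3.0-fold, which misses the target. Had he used a stock citrate allowance of 15%, he would have obtained about 3.6-fold and still passed the protocol.

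His write-up should retain the measured counts, describe the handling and present 3.0 as an approximation. The size of the loss is not well established across instruments and mixers, and one donor can depart considerably from the typical value. An apparently clean smear would not rescue the original ratio, since small aggregates may fall below the threshold for reporting clumps.

Finally, he should repeat the preparation with several donors, counting each reference immediately after collection and each product as soon as it is ready. Tubes should be inverted only at collection and before counting. Moving the reference into magnesium sulfate while still rotating it would produce a similar error. The decision to adopt the protocol should wait for these fresh ratios.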